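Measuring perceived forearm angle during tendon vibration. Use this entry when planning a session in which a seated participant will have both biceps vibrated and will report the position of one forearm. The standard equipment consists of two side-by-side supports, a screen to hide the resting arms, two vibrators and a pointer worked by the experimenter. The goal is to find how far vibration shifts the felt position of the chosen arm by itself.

The detail that matters is that two vibrated forearms lie parallel. When they are hidden and still, the second vibrator reduces the judged arm's extension illusion by approximately a fifth, or 2–3°, and a pointer does not protect against this.

1. Rotate the unjudged forearm outward until the forearms are perpendicular, maintaining its elevation. This eliminates most of its influence, though possibly not all.

2. Take a judgement with the vibrators off, to provide a reference.

3. Vibrate at 70–80 Hz and about 1 mm, and repeat the judgement at 30 seconds. The change from the reference is the illusion.

4. If your setup differs and you need to know whether the other arm matters, test it. The effect is known for the left arm acting on the right in young men under prolonged biceps vibration. In your usual posture, always vibrating the judged arm, compare the other vibrator on and off. Use randomised, rested trials within enough participants to detect about 2°.

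5. Clamp the rotated support for all main conditions, so that posture cannot create differences between them.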